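Staining for neuronal nitric oxide synthase is meant to confirm that a genetic label has reached the right brain cells. In the hippocampus, however, routine fixation can leave many of those cells unstained, probably by covering the antibody's binding site. Accurate labelling then looks leaky.

Bloodstream trypanosomes, parasites with a dense protein coat, pose a similar problem. Fixed warm, they can lose all staining for proteins beneath the coat, which probably becomes cross-linked into a barrier. In both cases, protein that the antibody cannot reach is scored as missing.

**Exercise.**

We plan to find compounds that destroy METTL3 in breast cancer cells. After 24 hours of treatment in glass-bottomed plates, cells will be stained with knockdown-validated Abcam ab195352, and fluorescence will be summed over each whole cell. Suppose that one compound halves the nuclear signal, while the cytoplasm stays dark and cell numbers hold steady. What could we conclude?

**Solution.** One antibody is being asked to account for a protein wherever it goes. Molecules that move can change partners or shape, concealing the site by which they are counted. Like the protein under the parasite's coat, METTL3 outside the nucleus could be present but unseen, so a compound that relocates it would pass for one that destroys it. We can conclude only that the nuclear pool has shrunk.

Indeed, ab195352 largely misses cytoplasmic METTL3 in immunofluorescence, although it passes knockdown validation and detects both pools on western blots. Masking is unproven, and changing fixation is not known to help. Restain with Proteintech 15073-1-AP, confirming its cytoplasmic sensitivity against tagged METTL3. Blot whole-cell, nuclear and cytoplasmic lysates with purity markers. Destruction should lower the total, whereas relocation should preserve it and enrich the cytoplasmic fraction.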